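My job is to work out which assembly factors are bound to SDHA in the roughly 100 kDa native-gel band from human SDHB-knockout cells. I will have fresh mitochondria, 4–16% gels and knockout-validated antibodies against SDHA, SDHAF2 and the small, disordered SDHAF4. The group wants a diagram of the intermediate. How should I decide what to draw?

Antibody specificity needn't detain me, given the knockout validation. But I am being asked to treat one position as one object. When separate things happen to travel equally far, they tend to inherit the name of whatever was expected. An apparent cleavage fragment of focal adhesion kinase can really be a separately made protein identical to its tail.

My three masses sum to about 100 kDa, so I could easily draw a trimer where there is a mixture. Arithmetic wouldn't tell me that SDHA complexes containing SDHAF4 can run near 150 kDa, probably because of its disorder, or that SDHAF4 alone can form an oligomer near 100. Other labs report different positions, and oligomers at natural expression remain an inference, so I need my own measurements.

I'll run dilutions of each purified protein on native and SDS gels, looking for ladders that collapse to one band. I'll reconstitute both SDHA pairs and the trimer at 4 °C, verify their composition, and run them beside the extract. Whole-lane blots and co-immunoprecipitation will follow. If the SDHAF4 complexes run near 150 kDa and the binding evidence agrees, I'll draw the lower band as probable SDHA–SDHAF2, possibly with free SDHA, and show any SDHAF4 separately as inferred oligomers.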